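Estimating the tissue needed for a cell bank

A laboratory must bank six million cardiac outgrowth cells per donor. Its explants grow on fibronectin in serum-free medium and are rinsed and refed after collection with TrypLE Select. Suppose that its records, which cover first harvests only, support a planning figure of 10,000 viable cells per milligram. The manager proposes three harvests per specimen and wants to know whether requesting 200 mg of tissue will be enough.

A harvest count reflects both the cells that tissue releases and the surface's ability to hold them. TrypLE probably strips fibronectin, so without serum, later counts can collapse while the tissue remains productive. As written, the process can be trusted for only one harvest, requiring 600 mg. To budget on three, recoat after every collection with 10 µg/mL fibronectin in saline for 30 minutes before feeding. No general recovery figure is established, so pilot this with several donors, then divide six million by the measured cumulative yield per milligram.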